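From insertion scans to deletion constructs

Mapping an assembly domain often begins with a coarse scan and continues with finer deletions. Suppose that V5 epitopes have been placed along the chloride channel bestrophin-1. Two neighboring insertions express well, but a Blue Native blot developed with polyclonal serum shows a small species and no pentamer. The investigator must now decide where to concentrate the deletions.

The target region needs confirming first. Antibody binding varies with assembly state, so even polyclonal serum may display a mutant's small species and overlook its pentamer. Probe duplicate native blots of one extract with serum and anti-V5, titrating each against untagged and functional tagged controls. Because both can miss a complex, also measure chloride currents. A specific pentamer band on either blot establishes some assembly, while current alone leaves the question open. Concentrate deletions where both probes reveal only small forms and currents suffer accordingly, remembering that insertions can act indirectly.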